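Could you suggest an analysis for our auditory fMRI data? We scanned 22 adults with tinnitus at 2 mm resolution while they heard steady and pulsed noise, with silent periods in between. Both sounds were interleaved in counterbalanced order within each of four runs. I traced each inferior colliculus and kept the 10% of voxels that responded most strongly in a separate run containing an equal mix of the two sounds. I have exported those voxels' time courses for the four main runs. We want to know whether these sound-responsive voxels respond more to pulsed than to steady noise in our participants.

An ordinary paired comparison will answer this, and you can keep your tracings.

Outlines become a concern when you compare groups in a small nucleus. Hand tracing and a common template can shift patients' amplitudes by a different amount from controls', so the group difference may depend on the boundary. Choosing the best voxels separately for each sound causes another problem, because the sounds may then be measured in different tissue.

Your comparison, however, takes place within each person, in one set of voxels chosen from a separate run. Both sounds are measured in identical tissue, and noise in the main runs played no part in choosing it. Go ahead as follows.

1. Apply your usual motion and image quality criteria, and confirm that the selection run is aligned with the main runs.
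2. Fit your usual general linear model to the four main runs, with a regressor for each sound and terms for motion and drift. Leave the selection run out so that the estimates stay independent of the selection.
3. For each person and sound, calculate percent signal change as 100 × mean sound coefficient / mean baseline signal, taking both means over the exported voxels. Average left and right unless you planned to examine them separately.
4. Subtract the steady response from the pulsed response to obtain one difference, d, per person. Plot these values to look for outliers or strong skew.
5. Calculate t = mean(d) / (SD(d) / √22), with 21 degrees of freedom if everyone is retained. The 95% confidence interval is mean(d) ± 2.08 × SD(d) / √22.
6. Report both condition means, their difference and its interval, and describe how the voxels were chosen.

If the interval lies above zero, you can conclude that these voxels respond more strongly to pulsed noise in your participants.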